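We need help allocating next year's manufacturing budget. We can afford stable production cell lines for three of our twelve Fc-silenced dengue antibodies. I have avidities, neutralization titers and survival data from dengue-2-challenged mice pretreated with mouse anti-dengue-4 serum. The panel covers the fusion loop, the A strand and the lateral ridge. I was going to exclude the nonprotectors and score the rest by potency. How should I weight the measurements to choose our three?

No weighting will recover a good antibody that you have already excluded. Your survival data describe performance against mouse antibodies, and some nonprotectors may succeed against the different repertoire in human serum. Potency and avidity are also unreliable for comparing your three epitope classes.

Before committing the budget, acquire sera from at least two people recovered from primary dengue other than serotype 2. Run all twelve candidates on K562 cells at each serum's peak enhancing dilution, letting serum bind virus before adding candidate. At 48 hours, calculate infection with candidate over infection with serum alone. Below about 0.5 at 1,000 ng/mL is encouraging, but cannot decide exclusion.

Next, pilot those sera in mice and repeat the treatment experiment with nonbinding, known protective and nonimmune-serum controls. Fund antibodies that protect across donors. If more than three qualify, use your existing mouse-serum results to rank them.

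The supporting evidence is small and has no patient validation, so check that suppression and survival agree in your hands, and keep the runners-up.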